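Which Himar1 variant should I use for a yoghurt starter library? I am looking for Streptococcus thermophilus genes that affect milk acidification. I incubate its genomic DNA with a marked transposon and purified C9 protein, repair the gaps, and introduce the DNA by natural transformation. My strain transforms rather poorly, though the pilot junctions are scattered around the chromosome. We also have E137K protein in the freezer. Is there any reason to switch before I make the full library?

Each junction in your data comes from an insertion made in the reaction tube. A cell then takes up the marked fragment and recombines it into its chromosome. Library size therefore depends on how much DNA receives an insertion and how much of that DNA gets into cells.

E137K becomes attractive in a different arrangement, where the transposase gene and transposon share a replicating plasmid that must survive expansion. Some hosts cannot maintain C9 that way, probably because leaky expression causes transposition too early. Giving up some activity and tightening expression can then keep the strain alive until induction.

You are adding purified protein, so your cells never carry a transposase gene or have a donor to maintain. Stay with C9, since high activity works in your favour. Run more independent reactions and transformations, select the mutants and pool them. Count unique transposon-chromosome junctions, and keep adding batches until that count flattens at adequate sequencing depth. Then proceed to your acidification screen.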